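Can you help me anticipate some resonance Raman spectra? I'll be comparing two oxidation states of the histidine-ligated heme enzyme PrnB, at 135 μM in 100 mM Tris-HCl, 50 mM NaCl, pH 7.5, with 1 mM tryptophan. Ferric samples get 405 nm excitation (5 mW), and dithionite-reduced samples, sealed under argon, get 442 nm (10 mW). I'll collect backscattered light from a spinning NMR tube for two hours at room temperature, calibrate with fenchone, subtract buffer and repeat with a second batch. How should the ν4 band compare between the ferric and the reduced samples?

Let's start with what moves ν4. It is a porphyrin breathing mode sensitive to electron density in the ring's antibonding orbitals. Reducing the iron increases back-donation and lowers the frequency, typically by 15 to 20 cm⁻¹, against a calibration error of roughly 1 cm⁻¹. Our two excitation wavelengths suit the respective Soret bands and change intensities without moving the mode.

Could the laser reduce our ferric sample? Five milliwatts at 405 nm is about 10¹⁶ photons per second, or 120 μmol over two hours. Assuming 0.3 ml, we have 40 nmol of heme, so each absorbs at most roughly 3,000 photons. A reduction yield near one in ten thousand would matter if the product accumulated. However, excited heme relaxes within picoseconds, spinning keeps renewing the illuminated volume, and air in the ferric tube should reoxidise occasional reduced molecules. We would expect a small shoulder at most, which comparing early and late scans would reveal.

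Could the reduced sample run out of dithionite? Even air-saturated buffer holds only about 0.25 mM oxygen, and ours is sealed under argon. A customary excess of a few millimolar covers that and 0.135 mM heme, while 100 mM Tris absorbs the acid produced.

Finally, we have about seven tryptophans per heme, leaving at least 0.86 mM free. Incomplete binding could give mixed coordination states, but these mainly affect ν3 and ν2. They move ν4 by only a few wavenumbers, too little to obscure reduction.

So we should see a strong ferric ν4 at roughly 1370 to 1376 cm⁻¹ and a ferrous ν4 at roughly 1353 to 1361 cm⁻¹, a clear downshift of around 15 to 20 cm⁻¹. Five-coordinate high-spin ferrous heme would sit towards the lower end of that range, and six-coordinate low-spin heme towards the upper end.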